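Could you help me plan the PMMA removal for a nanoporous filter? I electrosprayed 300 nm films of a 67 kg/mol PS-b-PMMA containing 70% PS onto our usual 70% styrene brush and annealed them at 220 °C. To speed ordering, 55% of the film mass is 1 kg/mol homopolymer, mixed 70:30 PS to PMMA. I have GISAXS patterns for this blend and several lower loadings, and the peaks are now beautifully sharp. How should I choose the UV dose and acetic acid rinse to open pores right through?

Establish which way the cylinders run before you tune the etch, because yours probably lie flat. No dose will turn horizontal cylinders into straight pores through the film.

Your brush stands cylinders upright in neat copolymer. Very short homopolymers, however, are thought to collect at the substrate because chain ends favor a hard wall. Horizontal cylinders let the PS matrix and its homopolymer cover the PS-rich brush, which offsets excluding PMMA. This explanation is inferred and the evidence covers a narrow range of conditions, so check a spare film as follows.

1. Estimate total PS as (1 − h)f + hs, where h is the homopolymer mass fraction and f and s are the PS fractions of the copolymer and additive. Yours is 0.45 × 0.70 + 0.55 × 0.70 = 0.70, which suggests cylinders.
2. Check the loading. Your 0.55 is within the best range for order, about 0.5–0.6, but fast, good ordering does not imply vertical domains.
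3. Follow the primary peak q* upward from your lowest loading. Do not simply assign it to the brightest reflection.
4. Look for a dominant in-plane peak near (√3/2)q*, which marks horizontal cylinders. It raises the apparent period by about 15% and can pass for swelling.
5. Image a cross section down to the substrate. Hexagonal dots on top are insufficient, since PS-rich blends can also form spheres.

If the cylinders lie flat, change the film first. You could return to neat copolymer or screen other brushes with the actual blend, checking the full depth either way. Adding PMMA-rich homopolymer instead can give mostly vertical lamellae, but these would etch into slits.

Once a cross section shows domains spanning the film, run a UV dose series with a fixed acetic acid rinse, and choose the lowest dose that clears them to the bottom.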